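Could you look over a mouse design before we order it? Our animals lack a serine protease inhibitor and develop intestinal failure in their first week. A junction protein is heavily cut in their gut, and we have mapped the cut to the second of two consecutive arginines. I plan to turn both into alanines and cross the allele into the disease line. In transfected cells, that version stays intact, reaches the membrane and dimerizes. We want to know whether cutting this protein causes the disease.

You have mapped cutting after one arginine, but your design removes two. The extra change may buy little resistance and can leave a mouse resembling the junction protein's knockout. If that damages the gut, your allele will recreate the disease you hope to cure.

1. **Change only the mapped P1 arginine to glutamine.** This removes the charge just before the cut while keeping similar bulk. Alter the neighbor only if substantial cleavage persists.

2. **Repeat your cell tests to eliminate bad candidates.** Passing does not establish function, because a protein can accumulate, localize and dimerize normally and still fail in the animal.

3. **Measure protection in gut lacking the inhibitor.** Culture can hide residual cutting. On one blot, calculate r, the cleaved signal divided by the intact signal. Suppression is (r_disease − r_knockin) / (r_disease − r_healthy), with the knock-in on the disease background.

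4. **Test the allele in otherwise normal homozygotes.** Compare their survival, histology and gut permeability with those of wild-type, substrate-null and protease-null mice. Resemblance to the protease null suggests that some normal cleavage is needed. Resemblance to the substrate null disqualifies the allele for your rescue experiment.

5. **Score rescue early.** Pick an age when the disease mice are already failing but the knock-in alone still looks normal.

6. **If rescue fails, delete the protease in the knock-in disease line.** Recovery without a further fall in substrate cleavage points to another action of the enzyme. Measure substrate abundance too, since the protein can disappear without being cut.

This advice rests on a single protein, and it is unclear whether the number of changes or the choice of alanine matters more. Even the glutamine allele may be partly defective, so keep step 4 in your budget.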